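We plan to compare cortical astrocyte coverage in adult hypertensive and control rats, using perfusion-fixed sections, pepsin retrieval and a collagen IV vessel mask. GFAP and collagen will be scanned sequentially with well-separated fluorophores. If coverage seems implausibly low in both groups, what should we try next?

Channel crosstalk is unlikely with your sequential scans. But your mask requires detecting something buried, and buried targets can escape a reagent altogether. Antibiotics can fail against bacteria in implanted catheter pieces, probably because tissue plugs block entry.

Astrocyte processes might likewise shield collagen from antibody, removing your best-covered vessels and depressing both estimates. That mechanism is untested, but GFAP-dense rat vessels often lack collagen IV staining despite pepsin, even in controls.

Next, build the mask from an independent label, such as a cold-perfused fluorescent dextran–acrylamide cast. Choose carefully, because in mice tomato lectin can skip vessels and fluorescent gelatin can lower GFAP-positive area. In pilots from both groups, confirm continuity through GFAP-dense stretches and compare GFAP with conventionally fixed tissue.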